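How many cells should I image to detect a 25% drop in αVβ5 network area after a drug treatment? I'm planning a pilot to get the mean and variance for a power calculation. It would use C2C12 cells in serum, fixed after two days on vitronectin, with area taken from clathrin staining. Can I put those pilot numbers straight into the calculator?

Those numbers could describe the wrong structures. Two days on vitronectin risks missing networks, which are expected there by about day ten, though they may come sooner. Even when they are present, clathrin leaves roughly 80% of their area unmarked. Imaging more cells fixes neither problem. Grow the pilot on a very thin layer of fibrillar collagen I, where these cells form networks within three days, and fix at 72 hours. Trace the interconnected, vinculin-free regions by αV and stonin1, keeping clathrin as a separate measurement. Base your sample size on those traced areas, across independent cultures.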